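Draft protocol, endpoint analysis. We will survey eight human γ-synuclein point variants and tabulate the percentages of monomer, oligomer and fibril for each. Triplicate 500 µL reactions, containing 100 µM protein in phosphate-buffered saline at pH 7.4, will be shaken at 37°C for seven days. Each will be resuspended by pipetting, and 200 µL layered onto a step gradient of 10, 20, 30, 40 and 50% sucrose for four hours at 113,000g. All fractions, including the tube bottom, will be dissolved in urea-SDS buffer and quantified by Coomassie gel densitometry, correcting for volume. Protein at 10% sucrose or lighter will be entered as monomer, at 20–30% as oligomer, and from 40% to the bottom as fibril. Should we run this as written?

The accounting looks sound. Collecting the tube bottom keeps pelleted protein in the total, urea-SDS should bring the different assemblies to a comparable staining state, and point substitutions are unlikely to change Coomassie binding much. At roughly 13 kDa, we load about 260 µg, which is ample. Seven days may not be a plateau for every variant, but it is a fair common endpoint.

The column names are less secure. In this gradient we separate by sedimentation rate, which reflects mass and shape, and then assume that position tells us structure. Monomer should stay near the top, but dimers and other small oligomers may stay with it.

At the other end of the tube, what would tell us that the fibril column was too large? Recovery would be complete whatever the dense layers held, and a fibril standard would show only that fibrils go there. We would need a second measurement of fibril mass, and ordinary pelleting is the obvious candidate.

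We might expect two sedimentation methods simply to agree, and nothing in the draft predicts otherwise. It took measurement to find that they can differ substantially, and the data so far are sparse. Dense oligomers can accompany fibrils into 50% sucrose yet resist pelleting in plain buffer. Not every variant makes them, so we cannot apply a common correction.

We should replace the single separation with two in sequence. We spin each reaction in its own buffer at 100,000g for 30 minutes and compare the supernatant with a reserved unspun sample, entering the lost share as fibril. We then immediately put 200 µL of supernatant on the gradient, where any hidden dense oligomers will show up at 40 to 50%. Everything below the 10% layer counts as oligomer and the rest as monomer, both scaled by the soluble share.

We should footnote the top pool as possibly including small oligomers, and inspect the pellets by electron microscopy, calling them pelletable material if they are not clearly fibrillar.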